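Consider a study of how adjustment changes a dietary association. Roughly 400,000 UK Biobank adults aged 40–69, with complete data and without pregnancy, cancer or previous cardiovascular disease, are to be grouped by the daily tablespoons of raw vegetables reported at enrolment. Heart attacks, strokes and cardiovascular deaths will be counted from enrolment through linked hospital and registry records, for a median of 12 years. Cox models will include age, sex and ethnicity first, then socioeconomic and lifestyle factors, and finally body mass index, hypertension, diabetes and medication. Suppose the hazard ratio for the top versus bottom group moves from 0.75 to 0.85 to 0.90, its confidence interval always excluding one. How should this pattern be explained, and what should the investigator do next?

Much of the original association is explained by confounding, and the remaining 10% lower hazard may not be causal. The investigator should report all three models, identify which covariates drive the change, and estimate how much residual confounding would erase the remainder.

Adjustment removes roughly 60% of the log hazard ratio. The larger step comes from socioeconomic and lifestyle factors, which are measured imperfectly, so some of their influence probably remains. The last step is more ambiguous, because weight, hypertension and diabetes could also mediate a dietary benefit. An interval excluding one addresses only sampling error.

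Could people already falling ill have eaten fewer vegetables and created the pattern? Those with cancer or cardiovascular disease were excluded, and the first two years should supply at most roughly a sixth of the events. To produce 0.90 alone, that period would need a hazard ratio of around 0.5 or lower after full adjustment, which is unlikely. The shrinking association is best explained by raw vegetable eaters being healthier and better off in other ways.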